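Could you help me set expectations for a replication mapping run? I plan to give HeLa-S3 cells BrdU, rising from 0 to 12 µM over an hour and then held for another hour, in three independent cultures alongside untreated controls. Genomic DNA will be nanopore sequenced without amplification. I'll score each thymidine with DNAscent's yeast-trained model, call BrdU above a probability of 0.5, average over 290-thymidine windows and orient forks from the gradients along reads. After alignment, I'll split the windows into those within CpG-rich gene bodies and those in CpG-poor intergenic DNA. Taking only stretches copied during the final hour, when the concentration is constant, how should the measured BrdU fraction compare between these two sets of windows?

Let's follow the BrdU. It enters the cell, is phosphorylated and competes with dTTP. Whatever stays in the medium or is degraded is lost to both sequence classes alike. Gene bodies tend to replicate earlier, so changing nucleotide pools through S phase could introduce a modest offset, but forks active together share one supply. Without amplification, both BrdU and methylcytosine reach the pore intact, while unlabelled parental strands drop out when we select labelled stretches.

Next, current becomes a call. Yeast lacks CpG methylation, so could methylcytosine create or mask BrdU calls? It can only disturb thymidines within a few bases. With CpG at a few percent of positions even in fairly rich gene bodies, that is roughly a tenth of our thymidines. If methylation shifted their call rate by a substantial ten percentage points, the window would move only about one point. A large bias would need wholesale miscalling, which is unlikely given bromine's distinctive signal. Our untreated controls will expose false calls, though not masking.

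Finally, we divide by thymidines, so base composition largely cancels.

We should therefore expect about the same plateau BrdU fraction in both sets, probably within a few percentage points, with methylation too small an effect to disturb fork orientation.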